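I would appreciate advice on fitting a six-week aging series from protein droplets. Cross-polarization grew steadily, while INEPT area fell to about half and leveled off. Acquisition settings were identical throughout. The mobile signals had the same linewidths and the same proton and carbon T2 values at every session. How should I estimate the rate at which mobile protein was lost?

INEPT area can mislead when the liquid protein in aging droplets tumbles faster, lengthening T2 and raising the signal despite solid buildup. Reports of that effect are mixed, so it needs checking in each sample. Your constant T2 values show that it is absent here, and area therefore tracks the mobile population.

Go ahead with an ordinary decay. Fit A(t) = P + (A0 − P) × exp(−kt), where A0 is the starting area and P is the plateau. Inspect the residuals, and report k as the apparent loss rate, with about half the mobile population remaining.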